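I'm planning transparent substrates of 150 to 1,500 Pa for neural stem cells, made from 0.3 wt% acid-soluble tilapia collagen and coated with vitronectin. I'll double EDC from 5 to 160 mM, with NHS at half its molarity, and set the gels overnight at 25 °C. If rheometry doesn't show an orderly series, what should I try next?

Every gel in that series shares one reagent proportion. When a fixed setting shapes the whole response curve, trying more doses can consume weeks without straightening it. Your NHS:EDC ratio is such a setting: in this collagen, stiffness loses linearity at 0.5, though why is unknown. Your two lowest doses are also likely to be wasted, so you might abandon a perfectly usable material.

Lower the ratio to 0.1, preferably before the first attempt. Then 22, 50 and 100 mM EDC should give about 145, 780 and 1,490 Pa. At that ratio, 10 mM makes only a thin, unstable gel, while 150–200 mM brings a plateau near 1,650 Pa, with no softening. Cast from collagen at pH 3, with constant salt and no neutralizing buffer. Measure the three gels at 37 °C after 24 hours, and interpolate between neighbouring points for the rest.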